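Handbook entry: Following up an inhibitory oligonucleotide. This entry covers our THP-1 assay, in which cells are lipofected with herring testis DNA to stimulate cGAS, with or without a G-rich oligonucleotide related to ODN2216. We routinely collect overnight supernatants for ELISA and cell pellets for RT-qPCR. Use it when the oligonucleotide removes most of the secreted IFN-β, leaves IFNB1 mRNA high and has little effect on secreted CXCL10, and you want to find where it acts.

Measure translation before calling the effect interferon-specific. CXCL10 can escape a global shutdown that silences interferon, so its secretion cannot vouch for the cells.

1. Prepare untreated cells, stimulus plus oligonucleotide, and stimulus plus an equal mass of a control with thymines replacing the terminal guanines. This separates sequence effects from DNA load. Measure viability, which can fall while CXCL10 holds.

2. Give most effort to polysome profiling. About eight hours after transfection, add 100 µg/ml cycloheximide to hold ribosomes in place. Separate cytosolic lysate on a 10–50% sucrose gradient and record absorbance at 254 nm. Polysome loss indicates global shutdown.

3. Collect about four fractions, adding equal foreign RNA to each before extraction to correct for recovery. After RT-qPCR, calculate 2^(Ct_spike − Ct_target) per fraction and divide by that transcript's sum across fractions. IFNB1 moving lighter while CXCL10 moves heavier indicates selective escape. Follow endogenous transcripts, because reporters carrying CXCL10 untranslated regions can miss it.

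4. Without gradients, pulse with 1 µg/ml puromycin for ten minutes at about six hours, and compare a puromycin immunoblot with total protein staining. This reports only global synthesis.

5. Check alternatives. Assay lysates for trapped interferon, using brefeldin A as the positive control. Complex the two DNAs separately to test delivery. Add cycloheximide at several times during stimulation, since similar losses of both cytokines argue against CXCL10 simply being made earlier.

6. Measure mRNA and puromycin incorporation in every rescue, because caspase inhibition can restore secretion through extra mRNA while translation stays impaired. Unchanged eIF2α and S6 phosphorylation does not exclude shutdown either.

7. Test several batches, since some also lower interferon mRNA and CXCL10. If translation is normal, investigate secretion, protein stability and assay interference.

Direct translation evidence comes from THP-1 cells. The sensor, the escape mechanism and the causal relation to cell death are unknown.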